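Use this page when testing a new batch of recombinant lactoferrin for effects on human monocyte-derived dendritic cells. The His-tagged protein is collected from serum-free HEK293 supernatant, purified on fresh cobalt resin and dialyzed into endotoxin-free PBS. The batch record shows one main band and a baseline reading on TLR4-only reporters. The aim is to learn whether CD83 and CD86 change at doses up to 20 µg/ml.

A negative TLR4 result can mislead when protein comes from lipid IVA strains of E. coli, because other bacterial stimulants may accompany it. Those preparations warrant polymyxin B resin and a check on CD14-rich monocytic reporters. This lactoferrin comes from human cells, so there is no bacterial host to supply that material. Run the standard assay without resin treatment.

1. Sterile-filter the protein and then measure its concentration, so that doses account for filtration losses.
2. Prepare dilutions up to 20 µg/ml with endotoxin-free buffer and plasticware, to keep a clean preparation clean.
3. Add equal volumes to immature dendritic cells. Give separate wells dialysis buffer to define the baseline, and ultrapure LPS to show that the cells can mature.
4. Incubate all wells for the same period, typically 24 to 48 hours, because marker levels change over time.
5. Stain for CD83 and CD86 with a viability dye, since dead cells bind antibodies nonspecifically.
6. Repeat with several donors and compare each against their own baseline, because responsiveness varies between people.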